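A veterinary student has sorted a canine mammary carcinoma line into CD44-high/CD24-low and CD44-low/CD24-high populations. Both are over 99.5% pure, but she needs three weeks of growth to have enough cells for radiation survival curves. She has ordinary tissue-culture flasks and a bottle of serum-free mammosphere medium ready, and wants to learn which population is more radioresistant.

**What could happen in those flasks?** Judging from transformed human mammary cells, attached stem-like cells may generate epithelial CD24-high progeny within a fortnight, while the non-stem population dies.

**What should she try instead?** She should grow both attached in DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone, which can preserve both human phenotypes for roughly a month.

**Can she assume this works for dog cells?** No, because evidence is narrow and laboratories disagree. She should first grow both populations in each medium for 14 days, comparing viability, CD44/CD24 and morphology.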